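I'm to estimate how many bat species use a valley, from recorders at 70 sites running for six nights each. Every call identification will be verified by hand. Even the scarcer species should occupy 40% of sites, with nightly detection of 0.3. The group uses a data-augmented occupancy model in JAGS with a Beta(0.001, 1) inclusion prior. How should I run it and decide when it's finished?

Classifier errors would be the obvious worry, but hand verification covers those. I'm more interested in the model's structure, where one yes-or-no variable governs seventy others. A sampler that updates variables singly can flip such a switch only when everything beneath it is off, and that may be a long wait.

My switches are the species inclusion indicators, and beneath them lie the site occupancies. That is probably why near-complete surveys mix worst with this software and prior, though the explanation is untested. Is mine near-complete? A scarce species goes unrecorded at one site with probability 0.65, and at all seventy essentially never. I could easily mistake excellent recordings for inadequate data.

So I'll be ready for richness to have an R-hat above 1.5, even an infinite one, and I won't count on extra iterations to cure it. A thin survey would tend to escape this, but give a wide, often inflated estimate. I'll start chains with none, half and all of the unrecorded species included, judge the community hyperparameters separately, and plot richness for each chain. If the traces keep sticking, I'll say so beside the estimate.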